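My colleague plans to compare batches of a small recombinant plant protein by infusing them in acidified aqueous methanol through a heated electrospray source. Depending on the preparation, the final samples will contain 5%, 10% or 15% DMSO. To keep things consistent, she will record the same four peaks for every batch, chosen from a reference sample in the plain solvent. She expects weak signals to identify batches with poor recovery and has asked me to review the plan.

The height of a protein peak depends on how the signal is shared among charge states, as well as on how much protein is present. Her four peaks could fade while others grow outside her windows, making a good batch look poor.

That is a real risk here. On a heated-source Q-TOF, acid-unfolded myoglobin and cytochrome c lose charge as freshly added DMSO rises above about 3%, ending one to three charges lower near 15%. Her protein and preparation differ, and results also differ between labs, so she should establish the direction and size of any shift herself.

I recommend these changes.

1. Widen the scan past both ends of the reference envelope, especially on the high-m/z side.

2. Premix the reference protein at 0%, 5%, 10% and 15% DMSO, with identical protein and acid concentrations.

3. Infuse these at unchanged source settings, starting with 0%. Flush between samples, since DMSO lingers in the lines, and finish by repeating 0%.

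4. For every full envelope, calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z.

5. Compare each shift with the difference between the two 0% runs. Where it is larger, whether up or down, select the four adjacent states with the greatest summed intensity at that DMSO level. Elsewhere, keep the original four.

6. Place the windows at m/z = M/z + 1.007, using the average mass without any cofactor that acid releases.

She could also vary DMSO online with a programmable pump, correcting for dilution and transit delay. That is workable but has not been shown to beat premixed samples, and three levels are easy to prepare by hand.

The essential change is to give each batch a control with the same DMSO content. I would approve the plan once both her windows and her recovery comparisons are based on those controls.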